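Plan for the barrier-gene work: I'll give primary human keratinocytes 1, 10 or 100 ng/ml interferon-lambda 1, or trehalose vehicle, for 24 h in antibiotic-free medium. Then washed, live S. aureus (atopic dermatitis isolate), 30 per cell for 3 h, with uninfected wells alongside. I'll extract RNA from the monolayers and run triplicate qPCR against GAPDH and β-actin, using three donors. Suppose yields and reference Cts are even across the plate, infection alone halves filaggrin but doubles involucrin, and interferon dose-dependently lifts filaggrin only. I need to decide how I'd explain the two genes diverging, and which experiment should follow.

I first wonder whether infection has simply changed which cells remain attached. Even yields and reference Cts argue against substantial loss or a normalisation artefact. A small, differentiated, filaggrin-rich population could disappear unnoticed, but those cells also carry involucrin, so their loss alone wouldn't double it.

Do the genes need to move together, then? They don't. Involucrin is an earlier differentiation gene that responds readily to stress and AP-1 signalling, whereas filaggrin is a late gene that inflammatory signals often suppress. Speed is my remaining question: halving a transcript in three hours requires a half-life of three hours or less, so faster decay may contribute alongside reduced transcription.

I'd explain the divergence as separate regulation, with infection inducing an involucrin stress response while suppressing filaggrin, and interferon selectively favouring filaggrin. I'd call that protection only if interferon shrinks the infection-induced fold drop, since it may just raise the baseline.

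Next I'd run a one-to-six-hour time course in calcium-differentiated cells, with and without interferon and infection, measuring unspliced and mature transcripts of both genes plus loricrin and keratin 10. That separates transcription from decay and shows whether late differentiation is broadly affected. Filaggrin staining would check cell composition before I made any barrier claim.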